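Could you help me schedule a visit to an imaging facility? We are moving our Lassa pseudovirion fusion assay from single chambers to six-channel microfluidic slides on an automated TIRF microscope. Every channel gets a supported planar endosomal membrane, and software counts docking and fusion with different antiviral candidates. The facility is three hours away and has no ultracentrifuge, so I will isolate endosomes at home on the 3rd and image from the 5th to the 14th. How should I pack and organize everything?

Most people would freeze a tube for each day at −80 °C and travel with dry ice. That risks the whole visit. Thawed endosomes can make abnormal membranes that capture particles as usual but no longer let them fuse, so your software would report apparent inhibition in every channel.

Carry the endosomes at 4 °C, away from direct contact with freezer packs. Reserve refrigerator space now, and warn both your preparer and the facility against freezing the tube.

On the 3rd, confirm that a fresh membrane looks smooth and record its efficiency, meaning fusion events per docked particle. Repeat this on arrival, since the storage evidence is narrow and does not cover transport.

Form new membranes daily and give one channel per slide to vehicle. Have the software flag low vehicle fusion even when docking is good, and examine any flagged membrane yourself. Score each candidate as 1 − (its efficiency / that slide's vehicle efficiency).

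Your final session falls inside the two-week limit. Expect to lose up to about a quarter of the fusion activity, and leave time for a third more fields. Much larger losses call for another isolation.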